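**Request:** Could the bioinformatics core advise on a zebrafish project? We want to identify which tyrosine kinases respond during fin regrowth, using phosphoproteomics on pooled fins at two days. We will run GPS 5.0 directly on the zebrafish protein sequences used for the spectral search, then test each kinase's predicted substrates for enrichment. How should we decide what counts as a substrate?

**Reply:** Mismatched residue numbering is the common worry in fish work, but using the same sequences for searching and scoring avoids it. The harder issue is that you need contrasting sets from models that may agree about their best matches. When they do, demanding better scores removes the contrast.

This may be what happens with human GPS 5.0 tyrosine predictions, where stricter cutoffs increase overlap and distant kinases resemble each other, possibly through bias towards well-studied sites. Conserved versions of those sites could act similarly in zebrafish, making one pathway look like several. For your species, this is only a suspicion.

We would therefore test whether tightening separates your kinases before choosing a definition. Send unfiltered scores for known zebrafish phosphotyrosines, including your own. We will apply the 15%, 9% and 4% false-positive settings, count kinases with any Jaccard overlap (intersection over union) of about 0.5 or more, and check whether the pairs span families. Where annotation allows, we will also ask whether frequently listed sites draw more kinases at 4%. You should then use the setting that minimises overlap while retaining enough sites, grouping any kinases it cannot separate.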